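Measuring total protein should ensure that each lane of a blot receives equal cell material. Fat cells, however, hold so little protein that albumin lingering from their isolation makes up much of the reading. Its band can even be mistaken for the target.

Pelleting culture fluid should measure non-infectious virus-like particles. Yet their structural protein can reach the pellet without forming particles, probably on shed membrane. In both methods, an indiscriminate total flatters the component of interest.

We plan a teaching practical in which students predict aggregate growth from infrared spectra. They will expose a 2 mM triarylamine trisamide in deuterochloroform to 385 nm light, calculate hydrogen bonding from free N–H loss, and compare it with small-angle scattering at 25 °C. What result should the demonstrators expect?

One inclusive signal again represents one component, so any other contributor will inflate the estimate.

| | Total | Wanted | Also counted |
|---|---|---|---|
| Blot | Protein | Cell protein | Albumin |
| Pellet | Sedimented protein | Particles | Probably membrane debris |
| Practical | N–H loss | Bonding | Effects of oxidation |

Apparent bonding may climb substantially while scattering barely moves, and students could wrongly blame the scattering. The size of the gap is peculiar to this chemistry: a few percent of radical cations can alter several times as many molecules, probably through mixed-valence association. Albumin can be omitted, but these radicals come with the illumination.

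Have students label the irradiated value as an upper bound. Warn them that red-shifted bands near 3200 and 1566 cm⁻¹ mark oxidised species and do not demonstrate stacks. Provide an equally aged dark sample, and accept "light-driven assembly" only when 3290 and 1655 cm⁻¹ grow beyond it and scattering changes accordingly.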